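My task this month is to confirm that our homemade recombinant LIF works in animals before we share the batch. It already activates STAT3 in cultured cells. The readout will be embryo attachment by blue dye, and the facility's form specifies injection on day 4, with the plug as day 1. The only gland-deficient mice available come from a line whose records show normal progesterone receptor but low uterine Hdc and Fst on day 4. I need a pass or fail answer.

These mice could make good protein look dead. Their weak progesterone response may postpone receptivity, and LIF cannot trigger attachment before the uterus is primed. I should therefore dose when their Ihh, Hdc, Fst and Ltf match day 4 controls. A one-day lag has support from just one line, so I will profile days 4 and 5 first. If they catch up, I will give 50 µg intraperitoneally at 09:00 on day 5 and count sites on day 6 against vehicle-injected mutant littermates. If the markers never recover, I need different test animals.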